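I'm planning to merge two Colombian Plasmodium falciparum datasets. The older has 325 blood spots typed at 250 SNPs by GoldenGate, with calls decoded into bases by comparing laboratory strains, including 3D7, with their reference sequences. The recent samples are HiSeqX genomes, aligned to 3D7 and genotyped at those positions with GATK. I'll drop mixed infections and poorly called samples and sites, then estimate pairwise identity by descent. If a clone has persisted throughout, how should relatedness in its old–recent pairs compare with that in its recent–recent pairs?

Identity-by-descent models were developed for genotypes scored on a common system. They assume that an allele label means the same thing in every sample and that errors are rare and scattered. A merged dataset could violate this, because a strand or coding reversal would make every old–recent pair from one clone disagree at that site while recent–recent pairs remained identical.

Here, however, the GoldenGate calls were decoded against known strains, including the same 3D7 used for alignment. At a biallelic site, a correct 3D7 call fixes which signal is the reference allele, and the other strains provide a cross-check. Both platforms are also reading effectively haploid, single-genotype infections at selected SNPs, with poor sites removed. Residual discordance is therefore likely to be roughly a few sites at most. A model with a realistic error allowance absorbs isolated mismatches, whereas making a clone resemble an ordinary relative would take something like tens. Any faulty site should also stand out by disagreeing repeatedly in otherwise identical cross-platform pairs.

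The comparison also relies on the markers remaining stable over time. Selfing preserves a clone's genotype, and mutation at 250 particular bases over a few decades is negligible. Missing calls mainly widen the intervals.

A persistent clone should therefore show relatedness at or very near one in both old–recent and recent–recent pairs, when assessed on the shared sites. Old–recent estimates may be marginally lower or less precise, so clones should be called with a tolerance for error, but no substantial drop is expected.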